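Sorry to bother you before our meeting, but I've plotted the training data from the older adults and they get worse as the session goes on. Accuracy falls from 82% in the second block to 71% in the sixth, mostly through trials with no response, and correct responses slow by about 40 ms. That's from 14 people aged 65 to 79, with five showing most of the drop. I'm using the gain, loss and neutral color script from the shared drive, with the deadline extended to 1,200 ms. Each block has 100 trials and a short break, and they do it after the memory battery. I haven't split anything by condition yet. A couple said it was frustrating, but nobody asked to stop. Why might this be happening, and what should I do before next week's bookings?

My best bet is fatigue combined with a deadline that's still too tight. Six hundred trials after a memory battery is a lot, and modest slowing pushes slower people past 1,200 ms. The 40 ms probably understates that slowing, because the slowest responses become misses. Discouragement comes next, especially if the script charges people for timeouts.

Plot response times by block for those five, and split their misses by condition. Responses crowding the cutoff point to the deadline, whereas runs of misses among comfortably fast responses suggest lapses or giving up. Misses concentrated on the loss color suggest learned avoidance, so check what a timeout pays and ask people afterward why they lost money. If only correct responses incur the loss, keep that rule, since it makes attending to that color costly. Even out learning opportunities by always presenting the color with the fewest correct responses so far.

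For next week, I'd extend the deadline to 2,000 ms, cut to four blocks with a pause every 50 trials, and run training before the battery, or after a ten minute rest if the order is fixed. Make sure the stimulus duration and any speed bonus suit the new deadline, and that the balance stays comfortably positive.

Try that on the first two bookings, aiming for under 5% misses on gain and neutral trials throughout. If they still decline, move training to a separate visit. Keep these 14 separate from the revised version, and bring the plots to our meeting. It's no bother at all.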